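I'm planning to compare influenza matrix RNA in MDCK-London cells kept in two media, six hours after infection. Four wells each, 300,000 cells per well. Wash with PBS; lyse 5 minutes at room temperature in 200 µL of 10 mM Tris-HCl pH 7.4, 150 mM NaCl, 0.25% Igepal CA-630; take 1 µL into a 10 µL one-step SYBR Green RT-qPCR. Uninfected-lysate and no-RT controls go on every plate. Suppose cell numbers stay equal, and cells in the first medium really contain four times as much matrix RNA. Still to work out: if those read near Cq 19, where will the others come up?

Equal cell numbers and volumes mean that the fourfold difference per cell becomes a fourfold difference in template per reaction. With perfect doubling, that is log2(4) = 2 cycles. At 90% efficiency it is ln(4)/ln(1.9), or about 2.2 cycles. The samples with less RNA come up later.

The lysate goes in unpurified, so could it inhibit the enzymes enough to alter that gap? Diluting 1 µL into 10 µL adds 1 mM Tris, 15 mM NaCl and 0.025% Igepal. That much Tris is negligible against the reaction buffer, the salt is a modest addition, and reverse transcriptase and Taq both tolerate non-ionic detergent at this level. As for cell material, 300,000 cells in 200 µL gives 1,500 cell equivalents per reaction, or roughly 15–30 ng of RNA, which is an ordinary input. This mild lysis leaves nuclei largely intact, and the PBS wash removes nearly all of the two media.

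To change the gap, inhibition would have to differ between the groups or substantially reduce the efficiency of each cycle. These amounts are too low to expect the latter, and both groups bring the same buffer and the same number of cells. Any slight loss of reverse transcription yield would shift both together and is already included in the reading of 19.

Two cycles later is still comfortably within the quantitative range, well ahead of where primer-dimers usually matter. With typical replicate scatter of a few tenths of a cycle, four wells per medium should resolve the difference clearly.

The cells in the second medium should come up near **Cq 21**, about two cycles after the first.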